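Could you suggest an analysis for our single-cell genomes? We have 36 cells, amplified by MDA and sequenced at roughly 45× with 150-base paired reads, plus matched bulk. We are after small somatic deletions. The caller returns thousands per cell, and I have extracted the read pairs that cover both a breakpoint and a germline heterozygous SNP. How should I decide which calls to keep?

The standard filter demands perfect SNP linkage, but mismapping and mis-clipping make some deletion reads appear normal, so expect it to lose about 30% of true events. Require two supporting reads, allow one non-supporting read on their haplotype, and forbid support on the other.

Then control false calls separately in each cell. Divide candidates with c supporting reads by positions with c phaseable reads, and fit k1 + k2·exp(−k3(c−2)) with nonnegative parameters. Use the lowest support cutoff where the exponential contributes under 10% of the rate, summing both from there upward. Omit cells whose rates won't fit or don't fall.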